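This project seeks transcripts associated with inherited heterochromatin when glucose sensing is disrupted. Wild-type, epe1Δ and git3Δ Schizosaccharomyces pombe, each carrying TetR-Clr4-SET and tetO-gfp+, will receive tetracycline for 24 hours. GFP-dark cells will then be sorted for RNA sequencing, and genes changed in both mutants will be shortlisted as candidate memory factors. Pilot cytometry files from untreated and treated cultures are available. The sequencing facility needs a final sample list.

Sample eligibility will be decided from the untreated pilot files before sorting is booked. Although git3Δ lowers Epe1 and increases boundary spreading, it can impair initial silencing of this reporter, unlike epe1Δ. Published support is narrow, so we will establish the defect's size in our strain.

We will place the off gate at the 99th percentile of GFP-negative cells and inspect entire distributions against silenced wild-type and unsilenced references.

Strains with matching baselines will proceed. Their retention will be final divided by initial off fraction, assessed by generations and hours.

A strain with a shifted baseline will be recorded as defective in initial silencing, with inheritance unresolved. Its late dark cells will not be sequenced as a memory population, since expression differences could reflect its starting defect. Normalizing to time zero will not restore eligibility, because it cannot equalize starting chromatin.

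If that strain has a distinct off population, we may sort it before release, assess H3K9 methylation by ChIP, and follow it with and without tetracycline. Any resulting candidates will apply only to that subset. Epe1 will be measured by immunoblot, because RNA sequencing would miss its translational regulation.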